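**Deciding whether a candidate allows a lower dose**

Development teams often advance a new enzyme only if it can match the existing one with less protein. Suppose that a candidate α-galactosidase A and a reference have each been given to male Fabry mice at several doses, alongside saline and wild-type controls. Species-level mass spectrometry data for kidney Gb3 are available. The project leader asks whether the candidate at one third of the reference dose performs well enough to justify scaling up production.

The customary test asks whether total Gb3 is similar under the two regimens, but an inferior regimen can pass it. Roughly half the untreated kidney total consists of mono- and di-hydroxylated species that enzyme barely affects. With a hypothetical fixed pool of 50 units, responsive residues of 10 and 5 give a ratio of totals of only 1.09, although one regimen leaves twice as much responsive substrate.

Base the decision on non-hydroxylated Gb3. Classify species structurally by zero, one or two extra hydroxyls, normalize to internal standard and protein, and obtain class sums for each mouse. Set an acceptable margin beforehand, then calculate the candidate-to-reference ratio of geometric means for the non-hydroxylated class. Accept the reduced dose only if the upper confidence limit falls within that margin. If both regimens reach wild-type levels, judge relative potency at lower doses.

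The recommendation should also show each class and the total relative to saline, making the remaining storage visible. Because the underlying evidence is slight, verify that the hydroxylated classes held steady, and do not assume the pattern applies to patients.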